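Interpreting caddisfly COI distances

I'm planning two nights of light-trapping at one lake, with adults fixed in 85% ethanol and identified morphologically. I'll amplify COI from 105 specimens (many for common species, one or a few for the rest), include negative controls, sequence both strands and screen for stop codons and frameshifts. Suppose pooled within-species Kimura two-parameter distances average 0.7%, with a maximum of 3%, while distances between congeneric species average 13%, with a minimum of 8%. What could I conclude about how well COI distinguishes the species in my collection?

COI distinguishes species well when differences within species are smaller than differences between them. Your averages differ nearly twentyfold, but the more demanding comparison is between the extremes: at most 3% within species and at least 8% between congeners.

Common species will dominate the pooled average, since twenty specimens give 190 pairs while two give only one. Could that create the apparent separation? Weighting species equally might shift the 0.7% mean, but it could never raise it above 3%, or bring the congeneric mean below 8%. The gap survives any weighting. Species represented by one specimen supply no within-species distance, though they are still well separated from any congeners you sampled.

You could conclude that COI clearly distinguishes the species in your collection and agrees with your morphological identifications. There is a barcode gap of five percentage points, with the closest congeners about 2.7 times as far apart as the most divergent members of one species.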